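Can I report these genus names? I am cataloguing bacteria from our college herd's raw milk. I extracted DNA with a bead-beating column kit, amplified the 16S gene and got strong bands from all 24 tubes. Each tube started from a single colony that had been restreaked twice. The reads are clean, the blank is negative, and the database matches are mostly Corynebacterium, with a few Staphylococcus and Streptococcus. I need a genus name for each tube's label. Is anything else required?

Yes, you can report them after the usual check that each match is unambiguous.

Extraction bias matters in mixtures, where beating alone can under-represent staphylococci and streptococci despite strong bands. For those, you would first digest with lysozyme plus mutanolysin, then proteinase K, for 30 minutes each, and choose the beating intensity against known whole-cell proportions. Experience varies between labs, so you would verify the benefit on split milk.

Your tubes each contain one purified isolate. Breaking only some of its cells cannot change its sequence, so keep your extraction.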